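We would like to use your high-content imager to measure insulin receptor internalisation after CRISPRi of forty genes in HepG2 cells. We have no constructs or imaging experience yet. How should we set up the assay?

I would start by staining endogenous surface receptor in fixed cells and measuring its loss after insulin. This needs no receptor construct and avoids overexpression, which can saturate endocytosis.

1. Make a stable dCas9-KRAB line by lentivirus, and confirm knockdown with a validated guide. Keep it under selection, as expression can fade.
2. Meanwhile, pilot the staining in parental cells. Seed about 15,000 per well in collagen-coated, black, optical 96-well plates, two days ahead. Dissociate thoroughly, because HepG2 clumps are hard to segment.
3. Starve for four hours, then give 0, 10 or 100 nM insulin for 5, 15, 30 and 60 minutes at 37°C.
4. Wash on ice and fix in 4% methanol-free formaldehyde for 15 minutes. Without detergent, stain with an extracellular antibody that insulin does not displace, such as clone 83-7, then a far-red secondary, Hoechst and a whole-cell stain.
5. Image nine or more fields per well at 20x, keeping exposures constant. Calculate background-subtracted intensity per cell and the fraction lost against matched unstimulated wells.
6. Screen at your best dose and time, about seven days after transduction, using three guides per gene in separate wells. Run three independent replicates and fill the edge wells with buffer.

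Every plate needs non-targeting guides, INSR guides to define background, and AP2M1 or CLTC guides to impair uptake. Check that these controls separate reproducibly before ordering the full set. Track basal staining and cell number too, since either can create false hits, and confirm knockdown by qPCR.

Surface loss reflects both uptake and recycling, so follow up hits with a five-minute pulse of fluorescent insulin and an acid wash, imaged confocally at 40x. If endogenous staining is too dim, use a modestly expressed receptor with an extracellular HA tag and cytoplasmic GFP, which also gives a surface-to-total ratio.

Bring the pilot plate to your imager training, so you can build the analysis on your own cells.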